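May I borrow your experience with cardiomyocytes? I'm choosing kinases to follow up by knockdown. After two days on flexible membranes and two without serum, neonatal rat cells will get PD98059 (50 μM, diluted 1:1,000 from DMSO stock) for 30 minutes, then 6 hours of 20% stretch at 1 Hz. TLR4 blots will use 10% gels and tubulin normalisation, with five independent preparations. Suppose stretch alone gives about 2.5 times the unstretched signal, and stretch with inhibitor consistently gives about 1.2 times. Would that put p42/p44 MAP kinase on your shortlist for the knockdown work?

PD98059 prevents activation of MEK1, and less potently MEK2, the kinases that switch on p42/p44. Stretch activates that pathway within minutes in neonatal cardiomyocytes, so a 30-minute pretreatment at 50 μM should have the block in place when it is needed. Six hours then leaves time for a transcriptional change to appear as protein.

Your numbers would mean that the increase over baseline falls from 1.5 to 0.2, so roughly 85 to 90% of the response disappears. Seen consistently in five preparations, that is well beyond ordinary blot scatter.

The inhibitor wells also receive DMSO, so could the solvent be doing this? A 1:1,000 dilution gives 0.1%, or about 14 mM. DMSO can scavenge radicals and dampen inflammatory signalling, but substantial effects generally need something nearer 1%, and these cells routinely tolerate 0.1% for much longer than your exposure. It would have to nearly abolish the response on its own, which is very unlikely at that dose. Matching the DMSO in the other wells is easy, but I wouldn't expect it to change your decision.

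So yes, p42/p44 would go on my shortlist. The result would suggest that stretch needs MEK–ERK signalling to raise TLR4, and knockdown is the right way to test that assignment. I'd target ERK1 (Mapk3) and ERK2 (Mapk1) both separately and together, since either can cover for the other.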